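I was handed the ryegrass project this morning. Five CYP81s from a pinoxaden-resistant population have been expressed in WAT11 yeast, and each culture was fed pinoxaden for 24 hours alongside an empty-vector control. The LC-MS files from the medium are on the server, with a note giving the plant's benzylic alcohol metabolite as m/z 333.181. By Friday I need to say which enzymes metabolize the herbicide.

Extracting only 333.181 could make me discard working enzymes. Over a day, the alcohol can drain completely into the carboxylic acid despite yeast's reductases, because that last step is effectively irreversible. I'll look first for the acid at 347.160, then the alcohol and the aldehyde (331.165). Any acid must exceed empty-vector background and be confirmed by fragmentation. The evidence for expecting it is narrow, so I'll also sample fresh cultures early for transient alcohol. Cells and microsomes can each miss activity, so my negatives get a microsomal assay before I write "inactive."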